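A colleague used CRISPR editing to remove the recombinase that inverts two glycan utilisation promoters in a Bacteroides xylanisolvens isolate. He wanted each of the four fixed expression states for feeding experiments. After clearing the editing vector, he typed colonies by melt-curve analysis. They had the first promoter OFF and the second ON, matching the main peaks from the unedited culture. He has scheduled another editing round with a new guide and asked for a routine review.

The editing worked, and a new guide is unlikely to help. Removing the enzyme traps each cell in its current state, so another round would sample the same lopsided population.

He should use a verified mutant he already has as the parent of the whole set. Expressing the recombinase from a plasmid restarts inversion and can remove the original bias, bringing rare states within reach of a small screen. The vector must replicate without integrating, because its later loss is what fixes the new states.

He should keep the plasmid under selection until orientation PCR, run beside the mutant and wild type, shows both forms of each promoter in quantity. This check matters because the effect is documented for only one recombinase. If the skew persists, he can passage longer or adjust expression.

He should then grow several lines without antibiotic, identify sensitive colonies, and run his melt assay on those. Each retained isolate needs confirmation that the plasmid and gene are gone and that its orientations survive passage. Allelic exchange can supply any state that remains missing.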